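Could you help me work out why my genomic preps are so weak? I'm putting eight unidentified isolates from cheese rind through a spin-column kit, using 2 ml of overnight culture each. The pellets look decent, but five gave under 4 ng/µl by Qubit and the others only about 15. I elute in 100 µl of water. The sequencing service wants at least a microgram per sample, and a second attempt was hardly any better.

My best bet is incomplete lysis, since rinds are rich in tough Gram-positives such as Staphylococcus, Brevibacterium and Corynebacterium. Resuspend pellets in 180 µl of 20 mg/ml lysozyme in 20 mM Tris pH 8, 2 mM EDTA and 1.2% Triton X-100. Incubate for an hour at 37°C, then continue with proteinase K and the kit.

Look under a microscope first, because yeasts need lyticase and staphylococci respond better to lysostaphin. Bead beating handles them all if you only need short reads.

Elution may also be costing you. Use 50 µl of warm 10 mM Tris pH 8.5, wait five minutes and repeat. An E. coli control that also yields poorly would implicate the kit, so check the wash buffer's ethanol.

Your three better preps already hold about 1.5 µg each, so they may suffice.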